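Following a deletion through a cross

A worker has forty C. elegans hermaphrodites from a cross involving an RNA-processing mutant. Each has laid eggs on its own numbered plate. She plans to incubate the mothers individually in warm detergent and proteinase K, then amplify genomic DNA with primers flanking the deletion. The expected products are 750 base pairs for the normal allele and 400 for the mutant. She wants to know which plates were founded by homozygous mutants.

Warm digestion of a worm can damage its RNA while leaving its DNA suitable for PCR. The damage matters when the aim is to purify intact transcripts, as for full-length cDNA sequencing. It does not show up as lost yield, and it is avoided by bead-milling undigested animals in guanidine buffer. Here, however, the template is genomic DNA. The gene's role in RNA processing has no bearing on the extraction, and the planned lysis is appropriate.

1. Prepare buffer containing 50 mM KCl, 10 mM Tris at pH 8.3, 2.5 mM magnesium chloride, 0.45% NP-40, 0.45% Tween 20 and 0.01% gelatin. Just before use, add proteinase K to 0.1 mg/mL.
2. Dispense 5 µL into each numbered PCR tube. Pick one mother into each, and confirm under the microscope that she is in the liquid.
3. Freeze the tubes at −80°C for at least 10 minutes to help open the cuticle.
4. Incubate at 60°C for 60 minutes, then at 95°C for 15 minutes. The second incubation inactivates the protease, which would otherwise digest the polymerase.
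5. Add 1–2 µL of lysate to a 25 µL PCR. Include known normal, mutant and heterozygous animals, along with a reaction containing no template.
6. Amplify for about 35 cycles, using an annealing temperature suited to the primers and enough extension time for the longer product.
7. Separate the products beside a size ladder on a 1.5% agarose gel.

Read the controls first. The blank should be empty, and the heterozygote should show both bands, confirming that the shorter product has not crowded out the longer one. A mother giving only the 400-base-pair band is then scored as homozygous for the deletion, and her plate is kept. An empty lane is a failed reaction and should be repeated from the remaining lysate.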